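A platelet researcher would naturally assume that if GsMTx-4, a blocker of force-sensitive channels, shrinks a clot, those channels built the missing part. But the peptide also inhibits P2X1, an ATP receptor that helps clots grow. The channels look too important unless P2X1 is first blocked in both groups.

A lake ecologist makes the same assumption about BES, which inhibits methane-producing microbes. In oxygenated water it can also boost methane from another source, possibly photosynthetic bacteria, and now the target looks too unimportant. Both researchers have changed two things and named only one.

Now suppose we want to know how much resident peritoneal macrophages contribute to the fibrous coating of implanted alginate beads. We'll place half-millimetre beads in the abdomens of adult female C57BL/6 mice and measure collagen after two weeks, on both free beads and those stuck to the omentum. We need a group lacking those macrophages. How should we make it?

Ask what else a removal method could touch, because that will enter our subtraction too. The usual choice, clodronate liposomes, relies on being eaten, and macrophages in the omentum and liver eat as well. If they promote fibrosis, we have the clot problem and overrate the cavity. If they restrain it, we have the lake problem. And we can't simply copy the platelet remedy, since liposomes give us no selective way to remove the omental macrophages first.

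You might hope a tiny dose would stay put. Do use 0.0625 mg intraperitoneally, because it clears cavity residents without overt neutrophilia. But it still destroys most Kupffer cells within 24 hours, and indirect evidence points to omental losses. The liver restocks with initially TIM4-negative cells, so recovered numbers don't mean survival.

Sample all three sites at 24 hours, implantation and harvest, measuring totals and TIM4, and split omental macrophages by CD102 first. On day eight, before implanting, return 100,000–200,000 congenic cavity macrophages to some depleted mice. Look for rescue, and track the donors, because they can enter the omentum too.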